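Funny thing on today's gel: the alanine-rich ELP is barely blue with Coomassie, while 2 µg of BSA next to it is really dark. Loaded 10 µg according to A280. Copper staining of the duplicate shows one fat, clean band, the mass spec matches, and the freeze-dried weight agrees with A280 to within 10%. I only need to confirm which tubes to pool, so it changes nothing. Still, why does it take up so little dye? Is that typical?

Yes, that's typical of ELPs. Coomassie binds mainly through arginine, lysine and histidine, with help from aromatic residues. An alanine-rich ELP has very few of these, whereas BSA has plenty and stains unusually well. Soluble ELPs can also wash out during destaining. Your copper stain, mass spec and dry weight all say the protein is fine, so go ahead and pool.

- Choose tubes by copper staining or A280, since Coomassie could make a good fraction look empty.
- Keep using 0.3 M copper chloride for about five minutes after a brief water rinse, and photograph against black. It stains the background, so composition matters much less.
- Avoid Bradford for concentration, because it uses the same dye and will read low.
- Expect Coomassie to exaggerate any contaminants relative to your ELP.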